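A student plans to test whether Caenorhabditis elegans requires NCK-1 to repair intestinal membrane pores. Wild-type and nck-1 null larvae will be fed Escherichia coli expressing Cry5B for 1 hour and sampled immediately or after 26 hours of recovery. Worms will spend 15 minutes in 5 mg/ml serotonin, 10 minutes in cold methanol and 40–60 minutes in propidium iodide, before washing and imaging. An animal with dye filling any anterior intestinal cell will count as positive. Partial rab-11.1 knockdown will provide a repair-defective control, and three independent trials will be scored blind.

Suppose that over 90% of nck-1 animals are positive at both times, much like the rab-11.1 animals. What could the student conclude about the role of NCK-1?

Let's trace how dye gets into an intestinal cell. Serotonin stimulates pumping, the worm swallows propidium iodide, and an intact apical membrane confines it to the lumen. Cytoplasmic dye reports toxin pores only if nothing else has breached that membrane.

Here, however, we put the worms in cold methanol for ten minutes before adding dye. Methanol fixes them and extracts membrane lipids, so a cell that repaired itself perfectly becomes permeable again. Could the cuticle protect it enough? That is unlikely over ten minutes, and we need only one filled cell to score an animal positive. We should expect widespread staining, including in recovered wild type and worms never given toxin.

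Resemblance to rab-11.1 knockdown offers no reassurance, because that control is expected to be positive anyway. What we need is a wild type that becomes negative after recovery.

The student therefore could conclude nothing about NCK-1 in repair from this result. We should omit methanol, feed dye to live worms after serotonin, and immobilize them gently for imaging. We should also include toxin-free controls for each genotype. If those exclude dye, and wild type reseals by 26 hours while nck-1 animals stay positive, that would support a requirement for NCK-1.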